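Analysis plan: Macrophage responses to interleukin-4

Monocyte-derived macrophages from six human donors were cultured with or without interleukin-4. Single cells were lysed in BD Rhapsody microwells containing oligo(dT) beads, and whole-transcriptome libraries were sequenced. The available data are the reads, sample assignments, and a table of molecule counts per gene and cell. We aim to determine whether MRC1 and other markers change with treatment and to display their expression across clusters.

These counts arise when polyadenylated transcripts bind to barcoded beads, are reverse transcribed, and are tallied by molecular identifier. A gene's value is thus the number of its captured molecules that were detected.

Probe-based assays such as 10x Flex build their totals differently, by adding about three probe pairs per gene. Because those pairs can vary over a hundredfold, such totals call for inspecting probe means and possibly averaging after weak probes are removed. Our libraries come from oligo(dT) capture, so there are no gene-specific probe pairs to be imbalanced. We will use the standard gene counts.

We will exclude low-quality cells and doublets, normalize for library size, and cluster the remaining cells. Marker plots will show log-normalized expression. For testing, we will sum raw integer counts within each donor and condition and fit a negative binomial model with donor and treatment terms. We will report each gene's fold change with its false-discovery-adjusted p-value, and interpret the results as relative changes in expression.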